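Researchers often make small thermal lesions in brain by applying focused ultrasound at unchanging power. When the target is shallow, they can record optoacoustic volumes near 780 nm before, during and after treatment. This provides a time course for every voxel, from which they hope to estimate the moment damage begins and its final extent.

Why might the focus lose signal while it is still being heated?

Warming strengthens the signal through the Grüneisen parameter, but coagulation raises scattering and probably cuts the core's light supply. Adjacent tissue can then show greater gain, so neither peak brightness nor an accelerating rise reliably identifies damage.

How do you obtain onset and extent?

Compute fractional change from each voxel's baseline median, rejecting voxels that decline immediately. Average in 0.25–0.5 mm ellipsoidal shells matching the focal axial-to-lateral ratio h. The central shell's downturn indicates likely onset. Fit A(1 − exp(−t/τ)) to the heating period alone, and mark shells whose rise exceeds noise but is interrupted, with R² < 0.95. With motion, use a minimum slope below −5% per second instead. Evaluating (4/3)πhr³ at both lateral radii of the outermost marked shell gives a volume range.

How far should you trust the answer?

Treat it as coarse, since laboratories disagree and coagulation can increase the signal in other tissues or at other wavelengths. Verify the direction and thresholds histologically, and confirm that unheated regions remain flat.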